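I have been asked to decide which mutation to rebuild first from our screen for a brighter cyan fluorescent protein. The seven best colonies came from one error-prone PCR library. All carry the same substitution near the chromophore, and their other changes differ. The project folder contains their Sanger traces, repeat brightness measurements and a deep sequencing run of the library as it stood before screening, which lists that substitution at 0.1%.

Could this change have been everywhere from the start? That happens when a minor template variant takes over during amplification or cloning, leaving even otherwise different winners with the same neutral passenger. But the deep sequencing covers the actual library before screening, and only about one clone in a thousand had the substitution. Its presence in all seven winners is therefore real enrichment, and sequencing a few random colonies would add little. I will rebuild this mutation first in the verified parent and compare brightness in fresh cells.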